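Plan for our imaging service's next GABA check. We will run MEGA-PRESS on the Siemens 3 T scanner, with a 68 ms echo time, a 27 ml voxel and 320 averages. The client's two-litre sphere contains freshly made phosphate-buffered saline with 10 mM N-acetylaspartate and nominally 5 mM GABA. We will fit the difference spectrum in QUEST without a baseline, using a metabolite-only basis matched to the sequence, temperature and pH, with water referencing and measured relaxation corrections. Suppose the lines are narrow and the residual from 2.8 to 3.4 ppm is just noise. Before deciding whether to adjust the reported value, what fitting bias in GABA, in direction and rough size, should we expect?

The obvious objection to a metabolite-only basis with no baseline is that any unmodelled signal near 3.0 ppm gets assigned to GABA. In brain, at a 68 ms echo time, co-edited macromolecules can supply roughly half of that peak. This sphere, however, contains only buffer, N-acetylaspartate and GABA. It has no macromolecules or homocarnosine, so that overestimate has no source here. Omitting the baseline is appropriate, and it prevents a flexible curve from absorbing real GABA signal.

A clean residual would not alone exclude bias, because a contaminant shaped like GABA could disappear into the fit. The candidates are weak, though. There is no creatine to leave a subtraction artefact at 3.0 ppm. The large N-acetylaspartate signal at 2.0 ppm and its aspartyl resonances around 2.5 to 2.7 ppm are in the basis and, with narrow lines, are well separated from the target.

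Scaling errors would also escape the residual. Temperature and pH affect the chemical shifts and edited pattern, and phantom relaxation differs greatly from that of tissue, but the matched basis and measured corrections address these points. Frequency drift or imperfect editing pulses could trim the signal slightly, although nothing stated suggests either, and narrow lines argue against substantial drift. With 5 mM GABA, 27 ml and 320 averages, noise should add modest scatter and negligible systematic error. Finally, the concentration is nominal, so a small departure from 5 mM would not itself demonstrate a fitting bias.

Expect essentially zero fitting bias in GABA, with no preferred direction and any remainder probably within about 5%, or 0.25 mM. Run the check as planned and report the fitted value without adjustment. I am confident that no macromolecule correction applies, while the 5% figure is a judgement rather than a measured limit.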